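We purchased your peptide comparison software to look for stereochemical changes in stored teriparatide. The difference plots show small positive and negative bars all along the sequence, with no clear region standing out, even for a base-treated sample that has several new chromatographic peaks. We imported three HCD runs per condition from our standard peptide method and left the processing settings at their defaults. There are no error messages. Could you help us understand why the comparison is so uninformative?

Small bars in both directions usually mean that you are seeing measurement scatter, so this result doesn't rule out epimers. The likeliest problem is that a standard identification method supplies spectra poorly suited to comparing intensities.

First, check which scans were used. Each new peak needs its own retention window and comparison with the untreated main peak, because pooling lets unchanged peptide swamp the differences. Confirm that it has teriparatide's mass, as base also causes deamidation (+0.984 Da), and storage can cause oxidation (+15.995 Da).

Next, check the precursor charge. Automatic selection may mix charge states or favour one that is insensitive to stereochemistry despite giving full coverage. Target the 5+, 6+ and 7+ separately, near m/z 824.5, 687.3 and 589.2, with dynamic exclusion off. Try single NCE values of 20, 25 and 30, collect about twenty scans per peak, and keep fragment charge states separate in processing. Look first for a local gain in doubly charged y ions, which can mark cleavage just C-terminal to a D residue. The best charge and marker for teriparatide need confirming with a known mid-chain epimer.

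To tell these apart quickly, reprocess one new peak of unchanged mass at a single charge state, and compare untreated runs with each other as a noise baseline. A reproducible cluster above that baseline points to the earlier processing, while a flat result calls for the targeted runs.

If those are also flat, test a known D-substituted standard, or digest the collected peaks and look for retention shifts, since sites nearer either end may give no clear intensity change. You can also send us the raw files and settings to review.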